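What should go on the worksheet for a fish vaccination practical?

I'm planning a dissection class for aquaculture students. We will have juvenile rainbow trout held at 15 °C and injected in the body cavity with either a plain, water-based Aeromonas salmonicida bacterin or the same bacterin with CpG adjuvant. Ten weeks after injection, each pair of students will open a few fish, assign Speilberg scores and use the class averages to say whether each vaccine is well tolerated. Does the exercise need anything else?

Best answer: Add a session at three weeks, and give pigment and fluid their own columns on the worksheet.

At about three weeks, trout given the plain bacterin commonly have single pigment spots in the fat beneath the injection site, with no adhesions. With CpG included, most have abdomens distended with fluid. Both groups get low Speilberg scores, because that scale mainly grades adhesions, mentions pigment only at grades 5–6 and omits fluid. By week ten the distension has gone, so your students would pass the CpG vaccine without ever seeing its most obvious reaction.

I would run the class like this.

1. Keep buffer-injected and uninjected fish under the same conditions, and include both at three and ten weeks. Buffer alone leaves no spots at the first date but occasionally does by the second.
2. Code the trays so that students cannot tell the treatments apart.
3. Have them note distension before cutting and abdominal fluid on opening.
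4. Have them assign the 0–6 Speilberg score as their measure of adhesions.
5. Ask for two further grades, one for pigment and one for adhesions, each from 0 (none) to 3 (extensive).
6. Reveal the codes and compare each column with the controls. Extra pigment or fluid in vaccinated fish, despite similarly low scores, shows a reaction that the scale has missed.

Follow-up: Is this certain to reveal everything?

You can rely on the Speilberg score for prominent adhesions, and the early pigment and fluid are known reactions in your species with this bacterin at this temperature. The 0–3 grades pick up pigment differences but miss fluid, which is why step 3 matters. How often distension occurs with other CpG sequences or doses isn't established, so let the coded comparison show what your preparation does. Book both sessions, and have students write their verdict after the second.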